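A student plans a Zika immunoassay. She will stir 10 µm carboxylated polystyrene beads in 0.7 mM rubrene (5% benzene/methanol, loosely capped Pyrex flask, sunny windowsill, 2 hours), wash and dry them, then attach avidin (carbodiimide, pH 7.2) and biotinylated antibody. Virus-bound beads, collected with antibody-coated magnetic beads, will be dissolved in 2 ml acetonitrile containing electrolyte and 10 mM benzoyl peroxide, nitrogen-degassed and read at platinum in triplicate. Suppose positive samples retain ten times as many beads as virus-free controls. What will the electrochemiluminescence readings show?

Ten times as many beads should give roughly ten times the light, provided the beads contain intact rubrene, so I need to follow the dye through the preparation.

Could the polystyrene or the protein coupling alter its emission? Rubrene is a hydrocarbon with no groups for carbodiimide to attack, and it sits inside the polymer while the coupling happens at the surface in water. It is also released into solvent before the reading, so any effect of the bead environment is gone. I can set that aside.

The windowsill troubles me much more. Rubrene absorbs blue and green light, which passes straight through window glass and Pyrex. It sensitises the formation of singlet oxygen and then reacts with it, giving a colourless endoperoxide that lacks the emitting tetracene core. Air-saturated methanol holds roughly 2 mM oxygen against 0.7 mM dye, and stirring under a loose cap replenishes it. Is two hours enough? As a rough estimate, 50 ml would contain 35 µmol of rubrene and absorb around a micromole of photons per second in sunshine. At an efficiency of a few percent, most of the dye would be gone in tens of minutes. Scattering by the beads may slow that, but I doubt it would save much, and dissolving them later will not restore the dye.

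I therefore expect both positives and controls to read at or near the reagent background, with at most a weak excess in the positives, despite the tenfold difference in captured beads. The orange-red loading mixture will probably fade visibly. She should load fresh rubrene in a foil-wrapped flask, ideally under nitrogen, and dry, couple and store the beads in the dark. Before using virus, she can extract a few beads and confirm the absorbance near 525 nm and a strong electrochemiluminescence signal.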